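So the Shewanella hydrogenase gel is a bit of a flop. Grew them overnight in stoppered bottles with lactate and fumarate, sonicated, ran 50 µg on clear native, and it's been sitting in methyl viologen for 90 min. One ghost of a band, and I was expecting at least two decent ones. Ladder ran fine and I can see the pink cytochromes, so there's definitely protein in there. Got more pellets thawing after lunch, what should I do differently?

First, is there hydrogen in that dish? The stain needs it, and even a chamber's few percent reduces methyl viologen poorly. Try rescuing today's gel now in anoxic 50 mM MOPS, pH 7, with 0.5 mM benzyl viologen and 1 mM tetrazolium chloride (TTC), sealed under pure hydrogen at 30 °C, away from sparks. The red bands are permanent, so it can go overnight. If you only have methyl viologen, use hydrogen and add dithionite to the faintest blue.

If bands appear, it was the stain. If you still get just one, suspect oxygen during lysis. Assuming this is MR-1, its NiFe enzyme can recover from air, but its FeFe enzyme is unlikely to. Keep those pellets frozen until you can thaw and lyse them anaerobically, in degassed buffer with 1 mM DTT. Use short bursts on ice, or lysozyme and EDTA if the sonicator is out in air, and run the gel cold and anoxic.

The NiFe enzyme may also be stuck with the membranes, particularly if the wells stain. Solubilize with 1% dodecyl maltoside for 30 minutes on ice, spin, and load 50 and 100 µg.

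Before running anything, test whole cells and lysate with benzyl viologen in hydrogen-flushed vials. If only the cells turn purple, blame lysis. If neither does, regrow with excess lactate and limiting fumarate, harvesting after the fumarate runs out.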